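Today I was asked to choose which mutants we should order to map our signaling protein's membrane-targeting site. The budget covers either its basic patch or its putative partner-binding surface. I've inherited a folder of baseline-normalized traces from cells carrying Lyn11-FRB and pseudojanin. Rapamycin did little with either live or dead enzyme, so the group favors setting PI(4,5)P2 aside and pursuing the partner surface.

A quick decision could discard the basic patch wrongly. The anchor might have displaced the lipid-sensitive pool beforehand in both groups, leaving normalized traces that look reassuring. That possibility is thinly documented, but I can check it.

I'll compare raw 100 × M/(M + C), from mean membrane and cytosol brightness, with and without Lyn11-FRB at similar expression, taking free EGFP as the floor. I'll also run about 14 hours of anchor-free, constitutive 5-phosphatase IV against inactive enzyme and protein alone. If only active enzyme reduces localization, the patch remains a candidate.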